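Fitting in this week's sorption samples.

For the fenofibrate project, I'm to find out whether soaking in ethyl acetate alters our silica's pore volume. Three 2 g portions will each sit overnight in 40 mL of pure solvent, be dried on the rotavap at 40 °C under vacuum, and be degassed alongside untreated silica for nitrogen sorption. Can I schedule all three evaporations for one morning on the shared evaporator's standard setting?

Cool evaporation over a porous solid makes me pause. A solution saturates sooner when cool, and its solute probably crystallizes before the pores can collect it. That's the likely reason why fenofibrate loaded this way releases slowly, and why loading calls for atmospheric boiling, with vacuum only at the end.

But there has to be a solute, and these flasks hold only silica and pure solvent. Nothing can saturate or crystallize, so a hot run would have nothing to keep dissolved.

One morning on the standard setting will do. I'll start the soaks the evening before, evaporate them in turn at 40 °C under vacuum, and put them on to degas with the untreated silica that afternoon.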